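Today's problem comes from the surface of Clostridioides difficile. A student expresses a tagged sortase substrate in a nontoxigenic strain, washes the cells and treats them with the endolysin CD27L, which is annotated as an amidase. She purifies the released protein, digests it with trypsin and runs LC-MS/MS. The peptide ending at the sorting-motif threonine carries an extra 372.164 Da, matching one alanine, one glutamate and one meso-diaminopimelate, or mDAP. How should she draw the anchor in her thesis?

Most of you will put L-Ala first, because that is what an amidase leaves. But a four-residue stem that has lost its first alanine has exactly the same formula, so no improvement in mass accuracy will defend your drawing. An annotation may rest only on homology, and whole cells bring hydrolases of their own. Anchors released this way can begin at D-Glu.

Her best starting drawing therefore has D-Glu first, mDAP second and D-Ala last. She should label it provisional until she has read the fragments.

What should she look for? Loss of 129.043 Da with alanine retained, leaving y ions shifted by 243.122 Da, puts glutamate at the stem's N terminus. Loss of 89.048 Da puts alanine at a C terminus. Your untrimmed tripeptide would instead lose 71.037 and 200.080 Da. She needs several agreeing ions that the protein's own residues cannot explain.

Even then, the D and L labels come from known wall chemistry. Nor can she say which enzyme removed L-Ala. Digesting purified, enzyme-free walls would test that.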